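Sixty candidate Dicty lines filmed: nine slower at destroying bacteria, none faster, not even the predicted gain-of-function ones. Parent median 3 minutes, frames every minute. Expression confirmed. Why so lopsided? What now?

Your screen probably has very little room to detect faster lines. With a 3 minute median and one frame a minute, both uptake and signal loss are uncertain by up to a frame. A 20 percent improvement is only 36 seconds, whereas a slow line can lag by many minutes. That speed is typical of sparse cultures, and harvesting denser ones can slow destruction severalfold, making room for a gain to show.

Biology probably adds to the skew. The parent may be near its maximum rate, and boosting one component achieves little if another step is limiting, while breaking any of several steps causes delay. Expression also does not prove activity. Finally, if you score GFP loss, you may be timing mostly acid quenching and missing gains in later digestion.

I would proceed in this order, before refilming all sixty:

1. Reanalyse the existing movies for the fraction extinguished by 2 minutes, comparing each line with its same-day parent. This can reveal shifts that the median hides.
2. The density effect may not hold for your strains, so test the parent at 0.7, 2, 3.5 and 5 million cells per mL. Choose the lowest density giving a 15 to 20 minute median with normal movement and uptake.
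3. Film the parent, one slow line and your best five gain-of-function candidates at that density, every 30 seconds for two hours, timing from cup closure. Match densities closely, since a denser parent makes candidates look faster. Aim for 50 to 100 events per line on at least three days, and use uningested bacteria to check bleaching. Gains may not extend to sparse cultures.
4. If the parent stays fast, film every 10 seconds, or find a target that it takes 15 to 20 minutes to destroy, trying an encapsulated Klebsiella or another hardier strain.
5. If no target suits, slow the cells with a partial dose of concanamycin A, or express the best candidates in a kil1 or kil2 knockout. A gain there shows rescue, which is a narrower claim than outperforming wild type.
6. Confirm any winners by viable counts, normalised to uptake.

Keep the nine slow lines, and verify them with independent clones at matched low density and a growth check, since generally sick cells can also kill slowly. For now, record the other 51 as not detectably different at this time resolution.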